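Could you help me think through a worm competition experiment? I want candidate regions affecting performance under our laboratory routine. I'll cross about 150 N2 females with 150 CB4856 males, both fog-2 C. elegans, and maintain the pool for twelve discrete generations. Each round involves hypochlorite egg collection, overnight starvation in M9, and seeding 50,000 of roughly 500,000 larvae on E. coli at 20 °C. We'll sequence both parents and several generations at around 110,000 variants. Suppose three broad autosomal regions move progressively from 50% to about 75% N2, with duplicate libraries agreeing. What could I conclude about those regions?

The number that matters is the 50,000 larvae carried forward each round. Keeping only a tenth of the pool raises the question of drift, which duplicate libraries cannot address because they sample the same population. However, drift depends on how many animals breed, and here that is a great many.

Starting at 50%, the standard deviation in allele frequency after twelve generations is roughly the square root of 0.25 × 12/(2Ne), where Ne is the effective population size. That is about half a percentage point if Ne is 50,000, and under two points if unequal mating success cuts it to 5,000. Even at 1,000 it is only about four points. A 25-point shift is far beyond that, even allowing for a genome-wide search. The 300 founders add essentially nothing, because the parents are inbred and every F1 carries one copy of each autosome from each strain.

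You could therefore conclude that these are strong candidate regions under selection, with the N2 haplotype favoured in your routine. Moving from 50% to 75% triples the odds, corresponding to an advantage of roughly 10% per allele copy per generation.

That advantage covers the whole cycle, including mating, egg production by bleaching day, hypochlorite survival and recovery from starvation. If one region lies on the left arm of chromosome I, its likely cause is the peel-1/zeel-1 incompatibility, which favours N2 by killing CB4856-homozygous embryos sired by heterozygous males.

The regions are broad because twelve generations allow limited recombination, so each will contain many linked passengers and possibly more than one causal variant. Report the three intervals as candidates, and use near-isogenic lines to narrow them and find which stage each affects.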